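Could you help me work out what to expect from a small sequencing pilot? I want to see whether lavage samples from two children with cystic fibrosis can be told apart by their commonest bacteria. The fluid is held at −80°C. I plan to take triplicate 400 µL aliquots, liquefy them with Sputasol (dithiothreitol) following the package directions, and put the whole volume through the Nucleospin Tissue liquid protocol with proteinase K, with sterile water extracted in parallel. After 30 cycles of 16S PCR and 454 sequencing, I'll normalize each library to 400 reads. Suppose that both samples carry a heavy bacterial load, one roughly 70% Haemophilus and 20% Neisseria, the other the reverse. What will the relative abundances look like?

The two samples should be easy to tell apart. Expect one to be dominated by Haemophilus, at roughly 70% of reads with about 20% Neisseria, and the other to show the reverse. That is about 280 and 80 of your 400 reads, with the remaining 40 or so divided among minor genera. Each child's triplicates should resemble one another much more than they resemble the other child's.

You might wonder whether the dithiothreitol could favour one organism by releasing or lysing it more readily. That could matter if you pelleted the cells afterwards and discarded the supernatant, since DNA from lysed cells would be lost. You are extracting the whole volume, so that DNA stays in the preparation. Both genera are also Gram-negative and readily lysed by detergent and proteinase K. Reversing the ranking in either sample would take more than a 3.5-fold difference in recovery, and this treatment offers no plausible route to that. If anything, liquefying the mucus should help the aliquots agree.

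The read percentages will not match cell percentages exactly, because primer efficiency and 16S copy number differ between organisms. Haemophilus typically has six copies and Neisseria four, which could raise the Haemophilus share by several points in both samples while leaving the contrast intact.

Your depth is ample for this question. At 400 reads, sampling gives a standard deviation of about two percentage points for each main genus, against a difference of fifty points between the children. Genera below about 1% will appear in some replicates and be missing from others.

With a heavy bacterial load, reagent DNA should contribute very little after 30 cycles, and the water control should give little or no product. A simple stacked bar chart of the six libraries should show two clear groups.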